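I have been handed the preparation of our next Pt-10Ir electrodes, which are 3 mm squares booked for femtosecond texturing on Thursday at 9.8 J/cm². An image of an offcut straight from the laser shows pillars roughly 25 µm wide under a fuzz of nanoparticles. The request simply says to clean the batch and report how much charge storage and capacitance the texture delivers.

Pillars made at nearly 10 J/cm² carry fragile features. My habitual minute of ethanol sonication could tear off 5–10 µm pieces, lowering both numbers while leaving a handsome surface. Yet the fuzz would shed during cycling, so it must go. I will use CO₂ snow, which stabilizes similarly and generally keeps more performance, accepting losses up to 2–4 µm.

1. I will secure each square and direct the nozzle at the laser spot, about 30° to the stage.

2. I will try spraying both after each segment and during lasing. The first leaves ablation unaffected. The second may perform better at this fluence, but smooths one side of the pillars and costs about a sixth of the effective fluence, so I must measure transmitted energy.

3. Most importantly, I will image identical locations before and after spraying at about 1,000×, 5,000× and 20,000×, measure what vanishes, and pick the mildest distance and duration that clear the fuzz. Simultaneous spraying needs separate comparison squares.

4. At least three squares per condition, uncleaned controls included, will get 45 cycles in phosphate-buffered saline at 50 mV/s, spanning −0.6 to 0.8 V against Ag/AgCl.

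5. Cleaned surfaces should change far less during cycling than controls. With shallower texture, I would reconstruct heights from 0° and 15° SEM pairs and track root-mean-square height (Sq) and Sdr (true area over projected area, minus one). That is unreliable here, so I will compare images directly, remembering that gray patches may be salt.

6. Among stable conditions, I will choose by ∫|I|dt per cycle over geometric area and by Randles-fit capacitance per area. Impedance at 1 kHz will hardly distinguish them.

The fragment sizes come from few images, and the penalty varies with fluence, so I will report my own measurements and make no claim about implanted life.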